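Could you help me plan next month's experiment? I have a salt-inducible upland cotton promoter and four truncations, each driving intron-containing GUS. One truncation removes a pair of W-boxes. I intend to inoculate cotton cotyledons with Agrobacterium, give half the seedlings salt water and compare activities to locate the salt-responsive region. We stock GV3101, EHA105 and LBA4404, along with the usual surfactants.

Use EHA105 with 0.01% Tween 20 for everything. LBA4404 would give roughly four times more signal and is my first choice for faint constructs, but both it and Silwet L-77 increase wound-responsive transcription, which could mask your salt response. GV3101 is gentler but yields only about a tenth of LBA4404's signal. These figures are provisional, so confirm that your weakest truncation is detectable.

Prepare the inoculum at OD600 0.8–1.0 in half-strength MS, pH 5.8, plus 3% sucrose and 165 µM acetosyringone, degassing briefly before adding Tween. Try harvests from days three to five, and take the one that best resolves the weakest construct in healthy tissue.

Allow at least three seedlings per construct per treatment. Report 4-MU per minute per milligram of protein after subtracting matching promoterless controls.

In seedlings given no salt, compare inoculated with untreated tissue for GhWRKY40, normalized to GhUBQ7, using 2^(−ΔΔCt). This shows the stress caused by inoculation itself. If removing the W-boxes lowers activity, repeat that comparison more gently before attributing the loss to salt regulation.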